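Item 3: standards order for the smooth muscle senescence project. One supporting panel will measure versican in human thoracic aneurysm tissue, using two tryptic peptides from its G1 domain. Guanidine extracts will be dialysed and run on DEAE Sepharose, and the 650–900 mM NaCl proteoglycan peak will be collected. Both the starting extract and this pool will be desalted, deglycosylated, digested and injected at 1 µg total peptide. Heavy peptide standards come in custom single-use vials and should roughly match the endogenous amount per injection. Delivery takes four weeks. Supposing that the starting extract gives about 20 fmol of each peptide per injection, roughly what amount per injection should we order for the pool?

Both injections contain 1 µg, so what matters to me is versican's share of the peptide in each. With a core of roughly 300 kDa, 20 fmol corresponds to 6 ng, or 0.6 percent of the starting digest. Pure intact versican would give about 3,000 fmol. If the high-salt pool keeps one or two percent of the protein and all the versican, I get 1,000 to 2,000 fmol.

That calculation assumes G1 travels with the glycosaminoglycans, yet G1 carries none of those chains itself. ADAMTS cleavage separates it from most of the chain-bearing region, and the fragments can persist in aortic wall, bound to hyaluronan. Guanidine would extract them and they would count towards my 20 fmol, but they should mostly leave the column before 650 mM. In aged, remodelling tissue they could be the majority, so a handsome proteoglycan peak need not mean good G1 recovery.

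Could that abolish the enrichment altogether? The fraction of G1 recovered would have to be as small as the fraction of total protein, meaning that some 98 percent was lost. These samples come specifically from aneurysms, where matrix proteolysis is part of the disease, so I cannot rule out very extensive cleavage. And that 98 percent rests entirely on my guess about how little other protein reaches the pool. If chain-bearing molecules were enriched only threefold, losing just over two thirds of the G1 would already put me below 20 fmol.

I have two unknown recoveries, and no arithmetic will tell me which wins. The answer is an empirical one, learned by fractionating this kind of tissue. The high-salt peak tends to carry a great deal of other protein, overall proteoglycan enrichment is indeed only around threefold, and G1 peptides tend to fall, even while those from the opposite end of versican may rise. That knowledge rests on little material, so I trust the direction more than any particular size.

I would order less than for the extract, taking about 10 fmol of each heavy peptide per pool injection as a working figure. The risk is that even this is too high, so I would first compare native G1 peak areas in one extract and its pool.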